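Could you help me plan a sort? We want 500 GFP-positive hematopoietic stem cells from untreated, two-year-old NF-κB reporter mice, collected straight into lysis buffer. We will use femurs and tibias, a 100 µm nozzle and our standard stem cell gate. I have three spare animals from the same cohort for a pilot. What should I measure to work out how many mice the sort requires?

You will be taking a snapshot of one compartment, which misleads when it is read as a rate, because losses shape it too. Similarly, the protein REDD1 can stay at normal levels during a prolonged fall in protein synthesis, for unknown reasons. In old stem cells, the green fraction can decline while NF-κB signaling climbs, possibly because weak activity is missed and strongly activated cells differentiate away.

All that may happen in your mice, but you only need to know how many cells are there to collect. Any that are too dim or have already differentiated are equally unavailable to the sorter. Simply run the pilot with your intended gates, multiply each mouse's stem cell count by its GFP-positive fraction and your usual sort recovery, and divide 500 by the average, rounding up.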